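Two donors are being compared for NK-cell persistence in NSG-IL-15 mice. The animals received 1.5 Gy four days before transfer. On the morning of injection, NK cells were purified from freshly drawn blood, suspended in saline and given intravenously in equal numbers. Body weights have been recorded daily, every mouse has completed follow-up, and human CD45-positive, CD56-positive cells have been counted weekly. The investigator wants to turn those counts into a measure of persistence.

Each count reflects the cells delivered and their subsequent growth, death and redistribution. When cells come directly from feeder and cytokine expansion, their activation can also cause early weight loss and selective dropout, which calls for two to four cytokine-free days beforehand. These cells were never cultured, so there is no such stimulation to withdraw. With equal inputs and complete follow-up, the curves are directly comparable. Calculate each mouse's area under the curve and compare donors as usual. Tolerability reports vary between laboratories, so confirm it from your recorded weights.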